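Receptors are fixed to beads so that we can compare how much growth factor each variant binds. But one factor, FGF1, can cling to the beads themselves, for reasons nobody knows. Everything is released together, and a defective receptor looks respectable. Whenever you measure what a solid holds, you include its own catch.

Now take that to an RNA laboratory.

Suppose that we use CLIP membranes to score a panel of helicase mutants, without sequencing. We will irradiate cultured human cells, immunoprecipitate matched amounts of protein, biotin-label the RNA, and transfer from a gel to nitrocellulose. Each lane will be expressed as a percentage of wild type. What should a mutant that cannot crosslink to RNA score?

Here again we credit the protein with everything on the support, so a true zero can acquire a floor. For beads, read membrane, and for FGF1, read free RNA that comes through the purification. Our dead mutant may score above zero, and we would announce residual activity.

Nitrocellulose really can keep RNA that was never crosslinked. Think of about 8% of a normal signal, occasionally 20% or more. It varies by product, and low contamination is no guarantee of low retention. Enrichment profiles generally tolerate it, but these percentages won't. Empty beads wouldn't tell us what depends on UV, so give every variant an unirradiated partner from equally many cells. Image each pair on one membrane, below saturation, and claim crosslinking only where irradiation reproducibly adds signal.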